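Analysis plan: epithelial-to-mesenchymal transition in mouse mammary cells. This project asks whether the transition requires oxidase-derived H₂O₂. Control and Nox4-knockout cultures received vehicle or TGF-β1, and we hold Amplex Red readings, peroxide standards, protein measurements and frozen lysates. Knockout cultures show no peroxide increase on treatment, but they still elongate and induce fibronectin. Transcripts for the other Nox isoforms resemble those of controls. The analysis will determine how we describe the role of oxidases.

The primary comparison will be absolute H₂O₂ output between genotypes. Deleting Nox4 can remove the stimulated increase while leaving resting production higher than before. NOX1 can sustain that output with no change in its own expression, alongside a rise in the shared subunit p22phox. Neither fold changes nor isoform transcripts would reveal this.

1. We will convert readings to amounts using the standards and calculate rate = H₂O₂ / (mg protein × hours).
2. We will compare all four rates on one scale. Low, flat knockout output will indicate depletion, whereas high, flat output will suggest a second source.
3. We will profile the remaining Nox and Duox isoforms, Cyba (p22phox), Noxo1, Noxa1, Rac1 and the NOX2 partners, confirming changes by immunoblot. Every detectable isoform will remain a candidate.
4. Knockouts will receive diphenyleneiodonium, starting near 2.5 µM, with H₂O₂ read at 24 hours and markers at 48 hours. Loss of both will suggest another oxidase. The drug inhibits other flavoproteins too, so we will check viability and seek genetic confirmation.
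5. We will silence the candidate in knockouts with siRNA, requiring both peroxide and fibronectin induction to fall. Transient silencing comes first because stable double knockouts may be unobtainable.
6. We will repeat single and combined knockdowns in unedited cells and a second line, to exclude an adaptation to editing.

We will report redundancy if these tests agree and only combined loss blocks the transition. Until then, we will state that Nox4 loss alone was insufficient. Oxidase independence will be considered only if the transition persists with output demonstrably suppressed.

Evidence for this compensation comes from stellate cells and is mixed across laboratories, so these steps must establish whether it occurs in mammary cells. A causal role for p22phox is unproven, and we will test any rise by returning it to control levels.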